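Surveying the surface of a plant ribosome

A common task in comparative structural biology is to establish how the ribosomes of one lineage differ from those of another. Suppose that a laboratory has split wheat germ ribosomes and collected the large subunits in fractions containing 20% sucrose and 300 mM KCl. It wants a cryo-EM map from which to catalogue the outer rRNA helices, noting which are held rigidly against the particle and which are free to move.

Maps of this kind are averages of many particles that have been concentrated against a membrane and frozen in a thin film. A helix appears only if it occupies a consistent position, so natural motion and handling damage can erase it equally well.

It is tempting to remove all the gradient sucrose to improve contrast. Isolated subunits, however, can then aggregate or lose their peripheral structure, even on continuous carbon and with a core near 2 Å. The central precaution is to retain about 12% sucrose during concentration and about 1.2% during freezing.

1. Add five volumes of diluent to the pool, aiming for 12% sucrose and 90–100 mM KCl. For either solute, the diluent requires (6 × target − pool)/5. Here, 10.4% sucrose and 60 mM KCl are suitable, in 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Bring the subunits to roughly 2 µM by ultrafiltration, avoiding gel filtration and sugar-free washes. Aliquots may be snap-frozen.
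3. When ready to make grids, combine one part stock with nine parts 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C, then blot and vitrify.
5. Screen nearby sucrose levels for dispersion and contrast. Where available, tomography reveals ice thickness, particle depth and clustering at hole edges.
6. Examine the surface separately from the core. Weak features that share one side may have touched an interface.
7. Before listing a helix as mobile, repeat with more sucrose and compare maps from equal particle numbers at about 6 Å. Restored density suggests an artefact, although some true motion will remain.

These amounts derive from limited experience with human 60S subunits, and the protective mechanism is uncertain. The screening step is therefore especially important for plant material.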